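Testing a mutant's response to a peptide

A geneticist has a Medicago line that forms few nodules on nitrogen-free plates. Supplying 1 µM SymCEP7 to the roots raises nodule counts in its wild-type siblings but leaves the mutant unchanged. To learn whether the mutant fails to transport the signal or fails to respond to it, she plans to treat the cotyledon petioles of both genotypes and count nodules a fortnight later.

This comparison requires a dose that stimulates the wild type through its shoot. The root concentration does the opposite, yielding sparser, slower nodulation. Petioles respond positively from 10 pM to 10 nM, and the benefit vanishes by 100 nM.

Both genotypes should therefore receive water and a tenfold series covering 1 pM to 1 µM, with 10 nM on the wild type as the benchmark. Each level is judged separately against water. Although roots require two days of pretreatment, petiole dosing can commence at inoculation. Waiting another day appears to fail, on limited evidence.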